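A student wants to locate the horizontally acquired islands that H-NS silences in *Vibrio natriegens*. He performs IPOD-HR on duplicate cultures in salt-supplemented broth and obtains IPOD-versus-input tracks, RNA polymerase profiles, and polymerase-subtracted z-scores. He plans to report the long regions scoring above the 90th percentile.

**What could his plan miss?**

It misses silencer-bound DNA depleted from the interphase. In *V. cholerae*, AT-rich H-NS regions often score negative, whereas positive domains are GC-richer and enriched for metabolic genes.

**What should he add?**

He should multiply the scores by −1, recompute the percentile, and call again, keeping both classes separately. Negative domains are his leading H-NS candidates, pending binding or deletion evidence.

**Which troughs should he keep?**

He should keep reproducible, silent ones already depleted before polymerase subtraction, which can itself create troughs at highly transcribed genes.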